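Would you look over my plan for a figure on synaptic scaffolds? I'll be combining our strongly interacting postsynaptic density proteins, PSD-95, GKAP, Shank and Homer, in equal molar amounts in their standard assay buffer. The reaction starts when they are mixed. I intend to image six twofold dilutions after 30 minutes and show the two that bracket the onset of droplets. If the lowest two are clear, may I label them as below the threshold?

The usual approach is to image soon after starting and label clear wells as below threshold, and its weakness is that it misses slow condensation. That matters for the FUS prion-like domain, which can remain clear for roughly 10 hours after its solubility tag is cleaved and only then form droplets. You are mixing strongly interacting postsynaptic density proteins, which condense within 15 minutes. Your reading at 30 minutes already comes after that, so your plan is sound.

Prepare the six dilutions with the buffer and protein ratio held constant. Mix each one, load it and image it at the half hour, using the same microscope settings throughout. Score each well for droplets, then find the highest clear concentration and the lowest one containing droplets. The threshold lies between them.

If the bottom two wells are clear and the others have droplets, label those two as below the threshold and put the second and third lowest concentrations side by side in your figure.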